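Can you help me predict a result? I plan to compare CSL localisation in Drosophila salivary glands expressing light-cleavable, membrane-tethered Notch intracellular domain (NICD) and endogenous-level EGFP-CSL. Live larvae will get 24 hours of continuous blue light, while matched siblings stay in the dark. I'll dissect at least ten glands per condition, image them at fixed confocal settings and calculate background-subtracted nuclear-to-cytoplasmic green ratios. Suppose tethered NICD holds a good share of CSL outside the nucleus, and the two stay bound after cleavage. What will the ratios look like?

I start with the dark glands, where tethered NICD holds some CSL outside the nucleus and so lowers the ratio. Cleavage frees NICD, whose nuclear localisation signals should carry the bound CSL inward.

Could newly made CSL mimic that movement? Over 24 hours it may contribute substantially, but both groups make it. In the dark it meets intact tethers, while in the light it meets fewer. Turnover therefore supports the same difference, although I couldn't claim that the original molecules had moved.

What else differs between the groups? Blue light could bleach some EGFP, but a proportional loss from both compartments cancels in a background-subtracted ratio. It would need to be strongly selective to reverse the result, which seems unlikely at ordinary activation intensities. My green imaging laser could also activate the dark controls, but dissecting under red light and taking the first frame leaves little time for redistribution.

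I expect clearly higher nuclear-to-cytoplasmic ratios after illumination, with less green signal at membranes and in the cytoplasm. Dark glands should have lower ratios, though not necessarily below one. Illuminated glands should approach the normal nuclear enrichment of CSL, perhaps falling short if uncleaved NICD remains.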